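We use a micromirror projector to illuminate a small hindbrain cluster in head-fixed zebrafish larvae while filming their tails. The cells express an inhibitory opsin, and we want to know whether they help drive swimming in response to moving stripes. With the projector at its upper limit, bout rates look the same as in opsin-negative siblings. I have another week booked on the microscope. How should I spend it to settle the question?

The customary move is to add larvae at the same setting, but that cannot reveal what other intensities do. An inhibitory opsin can change behavior under gentle illumination and lose that effect at the strongest.

Spend the week on four intensities: 1, 5, 20 and 100 percent. Keep spot size and timing constant, measure irradiance at the sample, and compare against opsin-negative siblings at each intensity. Retest any promising level in a new clutch. Whether your cells behave this way is unknown, so leave their role open until the dimmer conditions are in.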